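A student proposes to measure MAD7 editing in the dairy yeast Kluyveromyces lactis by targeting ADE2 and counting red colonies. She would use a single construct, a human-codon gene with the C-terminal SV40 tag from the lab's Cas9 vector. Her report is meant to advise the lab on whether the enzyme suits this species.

1. Why might one construct mislead her?

The nuclear localization signal can dominate the result. At Komagataella phaffii GUT1, human-codon MAD7 averages at least roughly tenfold more disruption with that yeast's Set7 signal than with SV40.

2. If red colonies were rare, what could she report?

"This construct edited poorly" would be justified. "MAD7 is unsuitable" or "Set7 will fix it in K. lactis" would overreach.

3. What should she build?

She should hold the human codons constant, since recoding can itself ruin editing, and compare SV40 against one C-terminal Set7 signal before advising the lab.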